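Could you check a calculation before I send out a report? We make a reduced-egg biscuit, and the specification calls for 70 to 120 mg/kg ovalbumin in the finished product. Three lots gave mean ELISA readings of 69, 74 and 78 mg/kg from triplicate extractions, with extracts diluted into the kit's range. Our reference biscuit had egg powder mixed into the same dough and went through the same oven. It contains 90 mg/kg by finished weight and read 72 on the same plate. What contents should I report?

Divide each reading by your reference's recovery, which is 72/90, or 0.80. That gives about 86, 93 and 98 mg/kg ovalbumin.

A single factor becomes unsafe when the reference is much more concentrated than the sample. In baked food, recovery can be around 80% near 100 mg/kg yet only about half that at a few mg/kg, so a trace result corrected this way can come out twofold low. That situation calls for references baked at levels around the trace limit. Your lots, however, all read within a tenth of the reference and share its recipe and bake. You have already measured recovery at the level you are judging, and you need no further references.

Finish the report as usual. Confirm that the blank and plate controls passed and that dilution factors were applied once. Combine the uncertainty of the lot means with that of the reference, and state the recovery used. All three estimates are inside 70 to 120 mg/kg, so report them as conforming provided their uncertainty intervals are too.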